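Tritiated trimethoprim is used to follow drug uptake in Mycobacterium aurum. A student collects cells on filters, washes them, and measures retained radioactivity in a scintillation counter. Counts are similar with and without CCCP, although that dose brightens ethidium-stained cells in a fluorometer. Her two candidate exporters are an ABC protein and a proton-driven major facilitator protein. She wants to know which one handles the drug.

**Do the counts favor the ABC protein?**

They do not. Whatever the detector, CCCP can raise ethidium yet miss proton-driven export of another compound.

**What should she measure instead?**

She should knock down each candidate, fix half the cells to stop pumping, and divide depleted by undepleted counts per optical density within each half. With fixation validated, a ratio above one only in live cells suggests efflux. Elevation in both suggests leakiness.

**What shows that transporter activity matters?**

Restoring active protein should lower the counts, while equally expressed inactive protein should not.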